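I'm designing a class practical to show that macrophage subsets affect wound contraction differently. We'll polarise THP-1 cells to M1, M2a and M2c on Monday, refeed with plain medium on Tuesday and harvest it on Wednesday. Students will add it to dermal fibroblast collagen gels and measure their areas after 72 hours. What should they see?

**Best answer:** Your harvest covers only the second day after the trigger, and differences that peak quickly may have gone by then. Similarly, a manganese tracer can light up a mouse brain region within hours yet look faint on tomorrow's scan, probably because it clears faster than it arrives.

Tuesday's refeed throws away the M1 burst of TNF-α, IL-1β and IL-18. Expect gels that differ from plain-medium controls but barely from one another, suggesting that subsets don't matter.

Instead, save Tuesday's medium from three batches and measure its cytokines. Recreate each subset's mixture with recombinant proteins, omitting the polarising agents, which can affect compaction themselves. Before class, verify that mixture plus agents behaves like Tuesday's medium. Then hand out the agent-free mixtures, all in 2.5% serum since higher levels may mask differences, and M1 should give the least compaction at 72 hours.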